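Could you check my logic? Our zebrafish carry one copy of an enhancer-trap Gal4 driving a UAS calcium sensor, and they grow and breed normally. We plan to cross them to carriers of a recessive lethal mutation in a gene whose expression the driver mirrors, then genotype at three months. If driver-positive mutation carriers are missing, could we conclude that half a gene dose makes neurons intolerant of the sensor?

Most people would ask whether the sensor is simply toxic, but your healthy parents answer that. I would question counting the driver chromosome as normal. Standard stocks bring properties of their own, which get credited to whatever we add. Proteins made in E. coli, for instance, can arrive already bearing phosphate that is then attributed to the enzyme under test.

Your driver may mirror that gene because it interrupts it. You would then blame the sensor for the loss of both copies.

In your fish this is only a suspicion. In flies, 109-30-Gal4 lies in *sickie* and must be treated as a mutant: crossed to the lethal sick^NP0608, with both stocks balanced, it gives about zero double carriers among adults instead of one third. So sequence your insertion's flanks and repeat the cross without the sensor. If the chromosomes complement, about a quarter of your fish should carry both.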